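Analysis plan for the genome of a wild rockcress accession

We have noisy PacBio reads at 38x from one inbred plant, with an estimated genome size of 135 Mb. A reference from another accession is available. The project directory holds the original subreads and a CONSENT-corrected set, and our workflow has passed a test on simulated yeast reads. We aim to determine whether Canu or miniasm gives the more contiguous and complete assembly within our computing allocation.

Canu will receive the original subreads and perform its own correction. Substituting CONSENT at this genome size risks a roughly ten- to thirtyfold lower NGA50 and the loss of a third of the assembly, even if those reads suit miniasm.

Because prior correction can also fragment miniasm assemblies, miniasm will run on both read sets, followed by polishing.

We will choose among the three pipelines by NGA50, base accuracy and total length relative to 135 Mb. Evidence on real reads is limited, and small or simulated tests can conceal losses and reverse rankings, so only our rockcress results will count.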